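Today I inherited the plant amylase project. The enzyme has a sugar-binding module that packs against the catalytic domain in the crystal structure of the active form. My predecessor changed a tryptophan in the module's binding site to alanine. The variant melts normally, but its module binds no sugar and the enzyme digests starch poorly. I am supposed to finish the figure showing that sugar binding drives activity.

I first need to know whether the substitution also disturbs the packing surface, which a melt could miss. I will record sugar-free ¹H-¹⁵N HSQC spectra of both ¹⁵N-labelled modules under identical conditions, assign them, and map shifted or missing peaks onto the structure. With sugar absent from both, differences must come from the substitution. If they stay around the binding site, our explanation gains support. If they reach the interdomain contact, damage there is possible, though unproven, and I cannot blame lost binding on the strength of this variant alone.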